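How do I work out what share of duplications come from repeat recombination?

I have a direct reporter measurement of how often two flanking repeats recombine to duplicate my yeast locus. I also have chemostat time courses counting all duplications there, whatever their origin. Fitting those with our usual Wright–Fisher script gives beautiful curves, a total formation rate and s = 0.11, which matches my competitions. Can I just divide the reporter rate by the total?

Fix the denominator first. With chemostat selection that strong, Wright–Fisher gets s right but overshoots the rate about three- to fivefold, even at the correct effective population size. Your share would be correspondingly too small. Beautiful curves and competitions won't catch this, because the rate can soak up timing errors.

Refit with a chemostat model covering inoculation, nutrient-limited growth and washout. Alternatively, run your script on chemostat simulations with known rates, then divide your total by the estimated-to-true ratio. Prefer that ratio to my range, which has limited support. Either way, your share remains model-dependent.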